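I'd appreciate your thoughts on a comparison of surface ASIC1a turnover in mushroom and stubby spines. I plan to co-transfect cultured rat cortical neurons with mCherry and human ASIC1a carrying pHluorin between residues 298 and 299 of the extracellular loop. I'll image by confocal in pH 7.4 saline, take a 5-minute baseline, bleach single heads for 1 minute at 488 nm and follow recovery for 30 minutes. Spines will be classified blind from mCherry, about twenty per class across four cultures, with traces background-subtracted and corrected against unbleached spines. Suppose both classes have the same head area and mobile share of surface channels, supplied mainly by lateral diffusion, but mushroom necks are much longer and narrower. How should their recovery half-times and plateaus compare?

A misleading result could pass the unbleached-spine correction if some fluorescence came from internal channels. Endosomes are acidic enough to quench pHluorin, but the endoplasmic reticulum is nearly neutral and enters mushroom spines more often. To create a class difference, however, that pool would have to supply a substantial share of head fluorescence. Heads contain little reticulum relative to their surface membrane, so a modest contribution is more likely. A brief application of impermeant quencher or acidic saline would size it, bearing in mind that acid activates ASIC1a.

The one-minute bleach also escapes that correction. Channels entering during it are bleached, depleting the adjacent dendrite somewhat, especially beside stubby spines. This blurs the fastest kinetics but is unlikely to reverse a large geometric difference.

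Exchange time scales roughly as head area times neck length, divided by neck circumference and diffusion coefficient. A neck three times longer and half as wide gives about sixfold greater resistance, with rough recovery times of minutes.

Mushroom spines should therefore show longer half-times, while both classes approach about the same plateau because their mobile shares match. Plateaus should be fitted, since the slowest mushroom traces may still be rising at 30 minutes. The slower recovery reflects neck geometry and does not imply stronger anchoring.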